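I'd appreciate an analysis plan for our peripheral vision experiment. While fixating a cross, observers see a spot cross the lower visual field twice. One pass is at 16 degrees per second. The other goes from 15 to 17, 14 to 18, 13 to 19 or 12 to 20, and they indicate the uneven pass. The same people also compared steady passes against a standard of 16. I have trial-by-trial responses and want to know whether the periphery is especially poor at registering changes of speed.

Every one of your speed pairs is centred on 16, the speed of the even pass. An observer could therefore answer from which pass starts slower or finishes faster, using differences of 1, 2, 3 and 4 degrees per second. Entering your levels as 2, 4, 6 and 8 would build in an apparent deficit of about 1.4 to 2 times.

Fit accuracy against the smaller values, d = v_end − 16, and fit the steady comparisons against Δ = v_test − 16. Read each at 75% correct and plot d/16 next to Δ/16. Avoid starting speed as a denominator, since it shrinks as the step grows. Present full steps separately and label them.

Next, compute d/Δ per observer and bootstrap a confidence interval across observers. Assuming independent Gaussian noise, judging by final speeds predicts 1, and comparing the change within each pass predicts 0.71. An interval wholly above 1 would support a specific difficulty with change.

Evidence about which strategy people adopt is limited. A follow-up with widely differing base speeds between passes would isolate perception of the step.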